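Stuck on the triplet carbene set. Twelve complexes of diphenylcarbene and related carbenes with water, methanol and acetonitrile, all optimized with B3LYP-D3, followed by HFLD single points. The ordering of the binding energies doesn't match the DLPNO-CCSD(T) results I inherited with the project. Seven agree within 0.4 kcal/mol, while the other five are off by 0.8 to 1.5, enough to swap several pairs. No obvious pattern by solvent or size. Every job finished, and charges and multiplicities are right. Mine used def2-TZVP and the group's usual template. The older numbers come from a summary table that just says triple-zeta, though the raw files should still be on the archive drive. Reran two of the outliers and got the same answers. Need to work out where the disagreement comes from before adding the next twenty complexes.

Get the archived files before running anything else. The likeliest explanation is that the two sets used different protocols, and identical reruns can't reveal that. Compare two outliers and one well-behaved complex.

Start with coordinates, because a different solvent binding site or carbene angle would produce just this sort of irregular disagreement. Then check whether the old values used relaxed or frozen monomers, counterpoise or zero-point corrections, and what basis and PNO settings they had. "Triple-zeta" could mean aug-cc-pVTZ, and basis errors of this size are plausible. Recalculate the table entries from the raw energies too.

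If those match, compare reference energies and ⟨S²⟩ for the complexes and free carbenes. Look for different SCF solutions or mixing of UHF energies with the quasi-restricted E(0). Restart inconsistent cases from common orbitals, and confirm that your template assigns the fragments correctly. By default, take the Hartree-Fock part from UHF throughout, since only the dispersion step needs restricted orbitals. Aryl carbenes can be heavily spin contaminated in UHF, though, so if ⟨S²⟩ exceeds 2.0 by more than roughly 0.2, also compute the quasi-restricted and ROHF totals and see which tracks coupled cluster.

If the archive doesn't settle it, run both methods on those three with identical geometries, basis, counterpoise and TightPNO. Agreement points to the old protocol. A gap that survives with any reference points to correlation that HFLD omits, which a local energy decomposition can confirm. In that case, use HFLD to screen the next twenty and DLPNO-CCSD(T) to rank any within about 1.5 kcal/mol of each other.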